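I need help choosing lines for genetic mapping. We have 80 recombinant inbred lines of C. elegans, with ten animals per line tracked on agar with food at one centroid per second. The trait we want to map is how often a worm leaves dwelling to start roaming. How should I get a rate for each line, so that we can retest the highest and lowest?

Most people would count transitions from a Gaussian hidden Markov model of log speed. Single outliers force false transitions there, so you could end up mapping jerkiness or tracking glitches.

Segment with Student's t emissions (ν = 5) instead, pooling covariance across states and fixing switching at Δt/τ, initially with τ = 86,400 s. Use asinh(value/noise) of speed and reversal-corrected acceleration, plus a reversal flag (v₁·v₂ < 0) in place of noisy turning angles.

After convergence, estimate each line's rates in one unconstrained pass. Rates depend on τ, so confirm that your extreme lines remain extreme when it changes.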